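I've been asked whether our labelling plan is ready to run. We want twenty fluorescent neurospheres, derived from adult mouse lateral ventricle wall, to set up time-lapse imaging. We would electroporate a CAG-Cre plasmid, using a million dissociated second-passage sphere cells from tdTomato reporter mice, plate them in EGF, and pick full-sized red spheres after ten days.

I'm relying on one delivery step to reach the particular cells I need. Such tools can skip part of a population, which then carries on unchanged. With the Htr3A-Cre driver, for unknown reasons, many mouse interneurons keep the receptor currents that a gene deletion was meant to abolish.

Could my sphere founders be skipped wholesale? They are when plasmid is electroporated from the adult ventricle, probably because that route favours the ependymal lining. Labelled spheres are then essentially absent, and marking their founders in the animal calls for GFAP-CreERT2 and tamoxifen.

But that selection needs an intact wall with plasmid on one side. Our cells will be in suspension, surrounded by DNA, and already belong to the sphere-forming lineage. Any that stay unlabelled simply won't be picked. I'll run it as written: dissociate, electroporate, plate and pick on day ten.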